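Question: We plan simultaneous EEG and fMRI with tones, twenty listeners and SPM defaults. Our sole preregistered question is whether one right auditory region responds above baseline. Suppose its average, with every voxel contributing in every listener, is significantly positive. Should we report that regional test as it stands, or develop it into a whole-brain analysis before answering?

Best answer: Your data do pass through a rigid acceptance rule, and such rules miss true cases with an unexpected appearance. Prion testing has this problem when it requires digested protein to shrink, although contamination on steel can survive unchanged in size.

In your kind of experiment, EEG equipment, probably the cables, can darken cortex until SPM's default mask omits it. A region that was never tested may then be called silent.

That may well happen somewhere in your images, but it misleads only when a conclusion depends on the omitted tissue. Every voxel in your region contributes, and holes elsewhere cannot undo its positive response. You also make no claim about the other hemisphere. Report the preregistered test as it stands, with its estimate and confidence interval, without rescaling or refitting.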